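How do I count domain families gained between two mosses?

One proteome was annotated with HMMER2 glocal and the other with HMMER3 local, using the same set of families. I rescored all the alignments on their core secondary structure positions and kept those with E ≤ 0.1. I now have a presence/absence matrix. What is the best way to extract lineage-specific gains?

A direct count could mistake software differences for evolution. Surprisingly, core rescoring leaves HMMER3's reported wrong-superfamily matches looking more convincing than HMMER2's, and 0.1 is too loose for either.

Rebuild the matrix first. Put proteins of known superfamily through each pipeline, sort its wrong matches by core E-value, and cut at the first percentile. HMMER3 may need a value 100 to 1,000 times lower, though evidence is limited, so validate on unused superfamilies. Then search both mosses with both calibrated pipelines, and pursue only the differences that persist.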